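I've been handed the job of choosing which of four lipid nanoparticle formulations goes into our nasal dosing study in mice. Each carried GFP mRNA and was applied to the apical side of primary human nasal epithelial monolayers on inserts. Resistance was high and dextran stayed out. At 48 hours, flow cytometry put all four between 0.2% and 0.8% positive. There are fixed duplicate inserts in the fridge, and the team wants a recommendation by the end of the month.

My choice should rest on delivery to polarized cells, and flow can't tell me where these few positives lived. Primary cultures can carry unpolarized cells on top of a perfectly sealed sheet. Those meet the dose first and could supply the entire signal, so I might be ranking uptake by stragglers.

I'll stain the duplicates for nuclei, ZO-1 and E-cadherin, mount them with spacers and take full-height confocal stacks at 1 µm steps in preselected fields. After tracing the sheet with GFP hidden, I'll view each positive in XZ and YZ. Cells sharing their neighbors' nuclear layer and junctional belt count as integrated. Cells above the belt get their own column.

I'll rank on 100 × integrated positives / all integrated cells. Even 100 positives per formulation leaves about ±20% relative counting error, so close scores are ties.

I also mustn't penalize a formulation whose recipients were pushed out after uptake. Before discounting anything on top, I need undosed inserts, earlier fixations and apical washes. If green cells start within the sheet and move upward, my score understates entry.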